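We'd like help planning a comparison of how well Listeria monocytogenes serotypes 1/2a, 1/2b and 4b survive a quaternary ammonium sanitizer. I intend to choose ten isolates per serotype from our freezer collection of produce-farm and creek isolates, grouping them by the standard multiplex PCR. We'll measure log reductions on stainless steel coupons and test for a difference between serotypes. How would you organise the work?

Confirm your 1/2b candidates before preparing any coupons, using O and H serology or core-genome multilocus sequence typing against references of known serotype. Exempt only those independently placed in an established 1/2b clone, such as ST5. Some 4b strains (ST782) and some 1/2a strains have markers that mimic 1/2b, even on repeat PCR. How often this happens is unsettled, but your 1/2b group could contain all three serotypes and distort the comparison. Move misassigned isolates to their proper groups, replace any you cannot verify, and then start the sanitizer tests.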